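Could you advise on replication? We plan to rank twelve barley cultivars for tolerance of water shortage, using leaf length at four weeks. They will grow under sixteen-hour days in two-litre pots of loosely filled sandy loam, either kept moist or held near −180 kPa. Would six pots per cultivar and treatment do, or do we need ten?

The number depends on what your contrast contains, and yours alters two properties of the medium at once. When two influences always travel together, replication sharpens their combined effect without telling them apart. Here drier soil is also stronger soil, so you could confidently reject a barley that handles thirst well but is sensitive to root impedance.

Even loose loamy sand can stiffen from about 0.3 to 1 MPa by −200 kPa, and well-watered wheat loses leaf length and tillers at 0.75 MPa. Such screens may mainly rank sensitivity to hardness. For your barley and soil that is a suspicion, so first probe moist and dried pots with a 2 mm, 30° penetrometer. If resistance rises similarly, start with six replicates and put the spare effort into sand columns standing in nutrient solution, with 17 kg on a 14 cm disc or a foam dummy. Matching rankings of stressed-to-control leaf length would point to impedance.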